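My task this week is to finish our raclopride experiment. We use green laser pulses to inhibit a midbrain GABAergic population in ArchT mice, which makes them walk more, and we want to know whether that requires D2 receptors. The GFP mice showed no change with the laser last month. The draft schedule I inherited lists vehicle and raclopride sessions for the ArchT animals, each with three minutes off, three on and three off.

I need the GFP mice on that schedule too, with both injections and identical light. Last month they were drug-free. Under raclopride, even opsin-free mice may move more during laser delivery, which I could mistake for D2 independence. Evidence for that is limited, so I will measure it here.

I will take light-on minus baseline distance per minute and compare groups within each treatment. The effect survives only if the ArchT increase reliably exceeds the GFP increase under raclopride. Similar increases with a wide confidence interval leave my question unanswered.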